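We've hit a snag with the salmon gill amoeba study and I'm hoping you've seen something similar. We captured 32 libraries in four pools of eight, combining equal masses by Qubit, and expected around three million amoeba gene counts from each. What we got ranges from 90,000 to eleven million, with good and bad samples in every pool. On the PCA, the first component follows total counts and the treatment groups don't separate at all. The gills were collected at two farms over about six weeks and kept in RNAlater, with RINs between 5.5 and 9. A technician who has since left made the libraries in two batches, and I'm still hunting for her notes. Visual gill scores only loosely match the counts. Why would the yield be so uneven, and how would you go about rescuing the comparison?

The likeliest cause is differing amoeba load. Qubit measures mostly salmon library, so equal masses contain very unequal amounts of target, and capture preserves that imbalance. Gill scores reflect lesions, which only loosely track amoebae in the piece sampled. Degradation and library batch come next, while failed captures are unlikely with good samples in every pool.

1. Run amoeba 18S RT-qPCR on the original RNA, then plot counts against load, RIN, farm, date and batch. Index assignments or instrument file dates may reveal the batches.
2. Check duplication and rRNA in weak libraries after aligning to salmon and amoeba together, keeping multimappers. Sequence deeper if they're still yielding new molecules, or recapture in pools matched by load, mixing treatments.
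3. Remake exhausted or degraded libraries, or a poor batch, with more RNA, random priming and UMIs. If rRNA dominates, as it can after capture from total RNA, consider poly(A) selection for intact samples. It doesn't always help, so first check that it raises gene counts in one weak sample. Include two good samples to measure the new batch effect.
4. Normalize on amoeba genes alone, filter low counts and repeat the PCA after variance stabilization. Model treatment with farm and batch in DESeq2, provided neither completely coincides with treatment, which no correction can fix.

If more bench work isn't possible, analyze samples above roughly 500,000 counts and check that conclusions hold at other cutoffs. Check whether treatment itself lowers load, since exclusions would then bias the comparison. Real expression differences can exist without PCA separation.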